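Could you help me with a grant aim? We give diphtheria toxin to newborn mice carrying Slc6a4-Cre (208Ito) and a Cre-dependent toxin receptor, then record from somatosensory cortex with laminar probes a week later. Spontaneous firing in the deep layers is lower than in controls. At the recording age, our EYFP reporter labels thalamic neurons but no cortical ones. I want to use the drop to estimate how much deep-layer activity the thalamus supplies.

Most people would trust the blank cortex and assign the whole drop to lost input. However, this line faintly labels layer 6 at birth, and the signal fades despite permanent recombination. Roughly half of its Tbr1-positive neurons may be gone, probably killed directly. Evidence for that figure is thin, so count them against toxin-treated Cre-negative littermates. First image the reporter at birth, then stain for death daily, since it can peak on days five and six and pass before you record. If layer 6 is affected, base your estimate on mice with the receptor electroporated only into the thalamus.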